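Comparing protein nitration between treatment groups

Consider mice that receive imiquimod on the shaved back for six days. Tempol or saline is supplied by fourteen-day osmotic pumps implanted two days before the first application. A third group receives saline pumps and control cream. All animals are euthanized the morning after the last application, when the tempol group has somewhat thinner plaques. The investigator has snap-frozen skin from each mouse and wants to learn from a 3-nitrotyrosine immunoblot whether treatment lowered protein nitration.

The pumps were still delivering drug when the skin was taken, so the samples in hand suit the question. Collection time becomes a problem when tempol is given by daily injection. The nitrotyrosine signal can then fall within half an hour and return to diseased levels by the next day, which calls for a harvest shortly after a dose. These mice had no drug-free interval, and they need no extra injection or cohort.

Proceed with the ordinary comparison. Homogenize the skin in 2% SDS buffer with protease inhibitors, and load about 50 µg of protein per lane, with all groups represented on each gel. Because many proteins are nitrated, measure the whole lane and divide by a loading control such as GAPDH. Confirm that imiquimod raised the signal in the saline animals, and then compare tempol with saline.

A lower signal supports reduced nitration during infusion. An unchanged signal means that this semiquantitative assay detected no reduction at this infusion rate, and washout before harvest would not explain it.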